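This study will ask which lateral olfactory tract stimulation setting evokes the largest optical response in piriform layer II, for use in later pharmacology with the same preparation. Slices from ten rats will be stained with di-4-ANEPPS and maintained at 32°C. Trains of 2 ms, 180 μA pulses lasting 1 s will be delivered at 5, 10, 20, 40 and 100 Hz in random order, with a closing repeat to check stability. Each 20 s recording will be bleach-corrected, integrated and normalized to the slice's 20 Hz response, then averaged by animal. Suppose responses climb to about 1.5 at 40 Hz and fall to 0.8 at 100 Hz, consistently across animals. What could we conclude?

Your trains contain between 5 and 100 pulses, so frequency and pulse number change together. That could explain much of the rise to 40 Hz, where twice as many pulses give only 1.5 times the 20 Hz response. It would matter if you were claiming intrinsic frequency tuning, but you are choosing a one-second train, and its pulse count is part of that setting. The fall at 100 Hz also shows that more pulses do not simply give more signal.

A 20 s integral can also include slow scattering changes from activity-driven swelling, and these could be a substantial part of it. That limits any interpretation as pure membrane voltage, but your stated endpoint is the optical response, measured the same way in the later experiments. Keeping the early and late portions of the traces will help you interpret drug effects.

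Rundown or carryover from intense trains would have to favor 40 Hz by roughly 50% over 20 Hz, and nearly twofold over 100 Hz. With random order, consistency across animals and a stable closing repeat, that is implausible.

You can conclude that 40 Hz gives the largest integrated layer II optical response of the settings tested, and use 40 Hz for 1 s with 2 ms, 180 μA pulses for your pharmacology. The exact maximum could lie elsewhere between 20 and 100 Hz, and the data do not identify why the response falls at 100 Hz, but neither point changes that choice.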